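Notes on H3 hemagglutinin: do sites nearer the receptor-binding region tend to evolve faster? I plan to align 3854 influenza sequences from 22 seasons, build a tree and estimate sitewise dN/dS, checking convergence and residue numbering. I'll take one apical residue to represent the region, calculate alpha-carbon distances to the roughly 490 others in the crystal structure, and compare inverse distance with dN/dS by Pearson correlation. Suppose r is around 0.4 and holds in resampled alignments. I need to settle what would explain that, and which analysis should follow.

Could any reference residue give the same correlation? That would require fast sites to lie near widely separated points at once. Hemagglutinin is elongated, over 100 Å from apex to base, and inverse distance mainly weights the reference's own neighbourhood. A stalk reference would favour conserved sites and should give a weak or negative correlation. Other apical residues should give similar positive values because they share neighbours. The choice of residue therefore limits how finely I can locate the effect, but the gradient stands.

An r of 0.4 accounts for about 16% of the variance. Antibodies binding around the receptor pocket block attachment, favouring escape substitutions on its rim, while the pocket's core and the fusion machinery remain constrained. Exposed residues also tolerate more change, so the useful next question is how much proximity adds beyond exposure.

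Sites nearer the receptor-binding region do tend to evolve faster, most plausibly through antibody-driven selection on a tolerant surface. Next I will regress dN/dS on inverse distance and relative solvent accessibility together.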